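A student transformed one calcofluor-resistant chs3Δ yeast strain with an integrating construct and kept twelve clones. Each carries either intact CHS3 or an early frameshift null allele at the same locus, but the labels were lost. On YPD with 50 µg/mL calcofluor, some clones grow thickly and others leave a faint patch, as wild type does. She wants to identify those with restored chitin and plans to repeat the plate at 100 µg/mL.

Growth on calcofluor reflects wall chitin together with a strain's general stress tolerance. When chitin gains are small and strains carry different trafficking defects, YPD can hide the gains, and a higher dose can inhibit strains that gained nothing. That situation calls for neutral-buffered synthetic complete medium at about 50 µg/mL.

Here every clone shares one host, and Chs3p is either intact or absent. Tolerance is matched and the chitin difference is large. She should use YPD at 100 µg/mL, with both controls and a dye-free plate, and pick the inhibited clones.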